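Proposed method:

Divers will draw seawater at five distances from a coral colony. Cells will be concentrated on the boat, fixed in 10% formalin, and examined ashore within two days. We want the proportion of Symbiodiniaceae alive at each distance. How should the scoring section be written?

Reviewer's comments:

A destructive step precedes your measurement, which makes it tempting to dismiss direct tests. However, the detectable part of a specimen can be tougher than the rest. Collagen IV still gives strong mass spectrometry signals after collagenase digestion, probably through its resistant ends. Your fixative likewise need not erase who was alive, and retreating to shape would probably count dead cells as living.

On limited evidence, symbionts fixed alive still exclude trypan blue, while previously dead ones absorb it. I suggest these steps.

1. Stain in 0.16% trypan blue for five minutes.
2. Confirm that healthy and heat-killed symbionts, fixed and stored like your samples, come out golden-brown and blue respectively.
3. Identify sample cells by shape, score them by colour, and report brown/(brown + blue).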